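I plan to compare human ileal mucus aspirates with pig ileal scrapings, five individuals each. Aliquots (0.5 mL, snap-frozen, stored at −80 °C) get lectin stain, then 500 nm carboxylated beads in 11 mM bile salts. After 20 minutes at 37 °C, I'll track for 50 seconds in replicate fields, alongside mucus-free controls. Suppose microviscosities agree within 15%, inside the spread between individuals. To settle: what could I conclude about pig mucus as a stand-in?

Bead motion reflects drag from the pore fluid, confinement by the mucin mesh and adhesion to it. Bile salts reduce adhesion, making the readout more sensitive to structure. Agreement could still be empty if the tracked beads were in watery pockets outside the gel, since any two samples would then approach the viscosity of buffer, roughly 0.7 mPa·s. The design covers this possibility: the stain locates the mucus, and the mucus-free controls show what unhindered motion looks like.

Freezing could rearrange the network, but creating a false match would require it to erase a real species difference. One snap-freeze with storage at −80 °C generally leaves mucin polymers and their gel largely intact, so a modest shift shared by both sets is more likely. Lectin can cross-link mucins, but ordinary staining doses are roughly micrograms to tens of micrograms per millilitre, against many milligrams of mucin. That is unlikely to force different gels to the same value.

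With beads slowed relative to the controls, the result supports pig ileal mucus as a reasonable stand-in for human ileal mucus for the diffusion of 500 nm carboxylated particles under these bile conditions. The mobile fraction should be reported alongside microviscosity, which describes only the diffusing beads. Five individuals per group support broad similarity without establishing equivalence to within 15%, and the conclusion does not automatically extend to bulk rheology or to other particle sizes and coatings.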